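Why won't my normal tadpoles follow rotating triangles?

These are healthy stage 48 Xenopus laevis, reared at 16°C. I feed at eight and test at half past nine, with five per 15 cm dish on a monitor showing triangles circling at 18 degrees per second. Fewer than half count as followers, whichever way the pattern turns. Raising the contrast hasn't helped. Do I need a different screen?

Count how many are simply sitting there. Ninety minutes after breakfast, plenty may be too full to swim, which lowers your score however well they see. Keep the screen for now. Switch them to clean medium at half past nine the day before, then offer nothing for those 24 hours or during the test. Feed as soon as you finish. Ignore advice about testing with food present, which applies to shock-avoidance learning. The ideal duration isn't known, so check with a few dishes that most become active and remain in good condition.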